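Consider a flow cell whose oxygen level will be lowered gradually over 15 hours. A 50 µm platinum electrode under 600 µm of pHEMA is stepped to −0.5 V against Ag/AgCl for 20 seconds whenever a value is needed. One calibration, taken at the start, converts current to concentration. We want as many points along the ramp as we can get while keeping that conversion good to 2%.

Write the current magnitude as I = SC, where S is sensitivity and C is oxygen concentration. Waiting for diffusion restores C near the electrode, but does not ensure that S stays fixed. Under thick pHEMA, pulsing can raise S by about 65% daily at 2-minute spacing, or about 3% at hourly spacing.

Those schedules deliver 720 and 24 pulses, so both imply a gain k of roughly 0.1% per pulse. After N pulses, S ≈ S₀(1 + kN/100). A run of length T at interval Δt contains N = T/Δt pulses. Keeping the percentage gain within E requires kT/Δt ≤ E, and hence Δt ≥ kT/E.

Here, Δt ≥ 0.1 × 900 / 2 = 45 minutes, allowing 20 pulses.

Proportionality to pulse count is only weakly established, but it can be checked. At constant oxygen, the model gives k = 100 × slope × Δt / I₀, where the slope is that of magnitude against time. Run at least three sensors at 45 minutes and three hourly for 15 hours in thermostatted, air-saturated, protein-free buffer, and see whether their k values agree.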